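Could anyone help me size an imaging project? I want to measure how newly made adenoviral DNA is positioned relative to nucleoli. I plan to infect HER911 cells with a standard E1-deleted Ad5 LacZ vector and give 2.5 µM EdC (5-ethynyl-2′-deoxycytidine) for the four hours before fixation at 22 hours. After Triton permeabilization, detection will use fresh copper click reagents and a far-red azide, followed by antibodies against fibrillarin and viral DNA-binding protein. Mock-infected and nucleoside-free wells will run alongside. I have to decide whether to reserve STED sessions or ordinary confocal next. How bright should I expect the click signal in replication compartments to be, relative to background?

For a bright signal, the vector must replicate, the cells must turn EdC into a usable triphosphate, and the click reagents must reach the labelled DNA. The E1 deletion is no obstacle because HER911 cells supply E1, and 18 to 22 hours should fall within active replication. Fresh reagents after Triton should work, and far-red background is usually low.

That leaves the metabolism of EdC. Despite its name, it ends up in human cell DNA largely as EdU, after deamination by cytidine deaminase or, as the monophosphate, by dCMP deaminase. Labelling therefore depends on enzyme activities that vary widely between lines. Adenovirus brings no nucleoside kinase or deaminase of its own to compensate. HER911 is an E1-transformed embryonic retinal line, and I have no grounds for assuming that it converts EdC as well as HeLa or A549 cells do. Cytidine deaminase tends to be low in cells of neural origin, and 2.5 µM leaves little margin for poor conversion.

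Would the controls explain a failure? DNA-binding protein would still show convincing compartments, and the nucleoside-free wells would only define background. Dark S-phase nuclei in the mock wells would be a clue, but could easily be blamed on the click chemistry.

So I expect the compartments to be dim, possibly indistinguishable from background, even with vigorous viral replication. I consider that more likely than not, though it is an inference about this line's metabolism and I cannot give a reliable ratio.

I would reserve ordinary confocal for one pilot, adding matched 2.5 µM EdU pulses in infected and mock wells. If EdU labels well and EdC does not, I would switch to EdU. STED can wait until one label gives strong signal within compartments of normal appearance.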